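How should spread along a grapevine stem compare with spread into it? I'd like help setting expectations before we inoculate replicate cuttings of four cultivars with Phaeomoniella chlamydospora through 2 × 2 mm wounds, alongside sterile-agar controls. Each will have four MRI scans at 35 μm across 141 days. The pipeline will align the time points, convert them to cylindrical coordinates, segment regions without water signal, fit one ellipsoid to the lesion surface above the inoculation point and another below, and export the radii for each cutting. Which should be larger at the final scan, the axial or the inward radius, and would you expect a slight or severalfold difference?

The anatomy of the stem is your best guide. Phaeomoniella chlamydospora colonises xylem, and grapevine vessels are wide and often many centimetres long, giving it an easy route up and down. Moving inward means repeatedly crossing pits, lignified walls and living tissue that mounts a defence. The air entry and vessel blockage that lead to lost water signal follow the same grain, so the dark region should be a long, shallow streak.

I did consider whether ellipsoids could misrepresent such a lesion. A ragged sector with thin extensions will not fit perfectly, and the fit may shorten the tips or smooth over a deep pocket. But reversing a severalfold difference would take a severalfold error favouring the inward direction. Errors of tens of percent are more plausible, as a rough estimate, and fitting the upper and lower portions separately already accommodates their asymmetry. Overlaying a few fits on the segmentations would reveal any gross failure.

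The wound itself will also cause some axially elongated drying. That affects how much of each radius you attribute to the fungus, which your sterile-agar controls address, but it gives no reason to expect the order to change.

Expect the axial radius to be larger by severalfold at day 141, both above and below the inoculation point. Roughly, I would anticipate an inward radius of one to a few millimetres and an axial radius of several millimetres to centimetres. Cultivars may differ in size and ratio, but the direction should hold in all four.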